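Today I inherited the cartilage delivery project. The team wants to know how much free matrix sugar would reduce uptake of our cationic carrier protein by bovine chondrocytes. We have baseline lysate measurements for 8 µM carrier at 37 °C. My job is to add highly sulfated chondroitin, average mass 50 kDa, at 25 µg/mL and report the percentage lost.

There may be a gain. Chains will be at 25/50 = 0.5 µM, or sixteen carriers each. If that exceeds their capacity, aggregates could multiply uptake, probably through endocytosis. Low doses can inhibit too, and the evidence is thin, so I must titrate. I'll measure capacity by calorimetry and dose on both sides of it, reaching at least three sites per carrier, where I expect inhibition. For any rise, I'll check that light scattering shows particles, that it reverses at 4 °C against a cold control, and that short chains don't reproduce it.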